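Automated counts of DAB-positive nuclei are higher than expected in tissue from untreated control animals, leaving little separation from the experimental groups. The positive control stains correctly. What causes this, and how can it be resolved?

The likeliest cause is background or weak nonspecific staining being counted as positive, often because the threshold is too low. A good positive control shows the stain works, but not that it's specific. The quickest check is to view the detection overlay on a few untreated sections alongside a no-primary slide.

If the counted nuclei look blue by eye, fix the analysis. Reset the stain vectors, measure nuclear DAB only, and exclude edges, folds and necrosis. Set the threshold against blinded manual counts, then apply it to every group.

If the no-primary slide is brown, suspect endogenous peroxidase, biotin or secondary antibody binding. Use fresh 3% hydrogen peroxide for ten minutes and a polymer detection system, with a mouse-on-mouse kit if relevant. Brown that persists without DAB is pigment, such as haemosiderin, and needs excluding or a red chromogen.

If that slide is clean but the test sections are diffusely brown, titrate the primary through two or three doubling dilutions, and shorten DAB development or retrieval if needed.

If the tissue is inflamed, check whether weakly stained granulocytes are being counted, as can happen with Ki-67 in mast cell tumours. If so, reporting strongly positive nuclei per mm² alongside percent positive may help. It misses pale true positives and may still include other cell types, so check it against manual counts.

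Crisp staining in plausible cells may be real, particularly for proliferation markers in gut, lymphoid tissue or young animals. In that case, score only the relevant compartment, check that the groups match in age and fixation, and confirm with a second marker. For the rerun, mix the groups within each staining batch.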